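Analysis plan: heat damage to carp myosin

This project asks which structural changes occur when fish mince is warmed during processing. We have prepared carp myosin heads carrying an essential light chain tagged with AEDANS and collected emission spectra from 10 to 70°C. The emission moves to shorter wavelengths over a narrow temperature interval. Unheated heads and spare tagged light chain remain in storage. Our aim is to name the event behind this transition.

We will first compare unheated free and head-bound tagged chain in the same buffer, exciting at 365 nm. Shift direction alone cannot establish burial, because a detached light chain supplies its own dye environment, which can give bluer emission.

If the bound-to-free difference resembles the heating step in sign and size, our provisional assignment will be release accompanying regulatory-domain melting. Identical reference spectra will exclude release as the sole explanation. Evidence for bluer free chains comes from one system, so only our carp references will determine the expected direction.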